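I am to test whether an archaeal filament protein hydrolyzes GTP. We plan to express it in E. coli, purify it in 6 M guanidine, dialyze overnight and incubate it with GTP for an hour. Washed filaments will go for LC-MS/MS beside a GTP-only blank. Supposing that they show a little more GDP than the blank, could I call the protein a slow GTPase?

I would be treating everything present at the end as something made during the experiment. An endpoint sums all its sources, and the smaller the real contribution, the more the others distort it. Microscopists meet this when staining unpolymerized actin with DNase I, which also marks filament ends and mitochondria and probably skews the map.

My blank covers spontaneous breakdown of GTP, but any GDP that came with the filaments would look like product. I could credit an inert protein with catalysis.

Would it survive purification? ATP and ADP can persist through 6 M urea and long dialysis, apparently from E. coli. That rests on traces in one protein, so with GDP and guanidine I can only suspect it. Before claiming anything, I'll incubate the same batch without GTP and extract it in 80% methanol with labeled standards. I'll also take unseparated aliquots at the start and at intervals. I can claim hydrolysis only if GDP accumulates faster in the complete reaction than in the protein-only and GTP-only tubes combined.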